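A mouse geneticist would naturally assume that a gene has been cleanly replaced when both DNA blotting and sequencing say so. But targeting can leave a normal copy beside the mutant one. In an animal with one untouched chromosome, both tests expect normal sequence anyway, so neither exposes the extra copy.

Similarly, a fluorescent reporter is often validated with an antibody against the protein it should track. If the reporter retains a scrap of that protein, the antibody can bind the reporter itself, and the signals match even in the wrong cells. Each confirmation inherits the flaw it was supposed to catch.

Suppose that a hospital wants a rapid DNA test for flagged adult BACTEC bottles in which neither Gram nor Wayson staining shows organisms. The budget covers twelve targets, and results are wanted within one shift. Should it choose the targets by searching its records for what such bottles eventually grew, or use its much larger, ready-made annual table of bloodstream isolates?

Here too, the backup has the same vulnerability as the original, and paired checks of that sort let particular cases through repeatedly. Two stains, like the blot and the sequence, can agree because both are blind: each needs cells in the drop examined. Culture supplies the outside view that the reporter's antibody could not. The annual table is dominated by readily seen organisms, so it could spend the twelve targets on those least in need of them.

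Search the records. About half of the organisms escaping both stains can be expected to be yeasts, chiefly Candida albicans, possibly because their cells are sparse or clumped. Coagulase-negative staphylococci contribute only a few percent. As this pattern is known from a single centre, take at least a year of local results and work out, for each group, the fraction missed by Gram and the fraction still missed after Wayson. Choose targets by their share of the double misses, provisionally reserving a place for C. albicans.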